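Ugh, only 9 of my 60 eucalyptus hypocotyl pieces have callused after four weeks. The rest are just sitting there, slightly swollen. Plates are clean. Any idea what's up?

Swelling without callus usually means the pieces are alive but getting too weak a hormone signal. Eucalyptus hypocotyls normally respond within two to three weeks, so I'd change something now. Without your recipe, I'd check these in order:

1. The auxin may be too low, unbalanced or degraded, especially if it's IAA. Make fresh stocks and split the stalled pieces between your current recipe, MS with 1 mg/L NAA plus 0.5 mg/L BA, and MS with 1 mg/L 2,4-D plus 0.2 mg/L BA. Recovery on your own recipe suggests a bad batch or stock, while recovery only on the others points to the formulation.

2. The seedlings may have been too old, or the responders may share a seedling or position. Add fresh 5 mm pieces from seedlings 10 to 14 days old to the same test, tracking their origin. If only these respond, the starting material was the problem.

3. Light or poor contact may be slowing them. Lay pieces flat, press them gently into the agar, and keep them dark at about 25 °C.

Trim the ends as you transfer, discard anything brown throughout, and look for new growth in two to three weeks. Keep your nine responders going separately. If nothing improves, try cotyledons or another seed lot, because genotype matters a lot in eucalyptus.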